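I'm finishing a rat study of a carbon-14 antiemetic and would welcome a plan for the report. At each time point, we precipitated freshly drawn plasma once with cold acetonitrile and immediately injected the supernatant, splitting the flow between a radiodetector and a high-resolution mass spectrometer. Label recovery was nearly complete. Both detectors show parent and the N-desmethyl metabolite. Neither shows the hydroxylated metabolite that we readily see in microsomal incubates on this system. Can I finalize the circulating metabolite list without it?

Yes, go ahead. I would hesitate if your plasma had been through rounds of extraction, evaporation and reconstitution. Such handling can turn an N-hydroxymethyl metabolite into the N-desmethyl compound with no drop in recovered radioactivity, and the remedy is to examine fresh plasma by LC-MS after minimal treatment. Your samples were fresh, precipitated once in the cold and injected at once, so there was no lengthy workup in which to lose the peak. Another preparation would only repeat what you have done.

First, integrate the radiochromatograms and convert each peak's share into concentration equivalents using total plasma radioactivity at that time. Take the amounts from the radiodetector, because mass spectrometric response varies between compounds.

Next, document the identities of parent and N-desmethyl metabolite by accurate mass, retention time and fragmentation, and calculate their exposures in the ordinary way.

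Finally, describe the hydroxylated metabolite as formed in vitro but below the detection limit in rat plasma at the times sampled, and state that limit. This is unremarkable, since a microsomal product may be cleared or metabolized further before much reaches the blood.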